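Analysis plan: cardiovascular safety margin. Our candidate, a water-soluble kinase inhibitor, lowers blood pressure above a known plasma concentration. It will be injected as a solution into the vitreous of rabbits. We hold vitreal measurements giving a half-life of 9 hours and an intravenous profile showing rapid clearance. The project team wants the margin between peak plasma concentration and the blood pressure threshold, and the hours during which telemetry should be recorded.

Both answers depend on when drug reaches blood, which vitreal decay does not measure. An intermediate stage can postpone the peak from around 2 hours to 10–24 hours and roughly halve it, so a short recording could miss it. Other drugs peak well within one vitreal half-life.

We will therefore simulate two inputs to the intravenous model. Direct input is k1·A, where A is the vitreal amount and k1 = 0.077/h. Delayed input is k2·B, where the transit amount B starts at zero and follows dB/dt = k1·A − k2·B. We will try k2 at one third of, equal to and three times k1. The provisional margin will use the highest simulated peak.

Telemetry and frequent blood sampling will run from the first hour through 27 hours, with further samples to 54 hours. After confirming dose proportionality, we will fit one k2 to those concentrations, holding vitreal and systemic rates fixed.

Evidence for transit is limited and varies between laboratories, so we will check both models against the observed rise, peak and tail. The final margin will be the threshold divided by the supported model's peak.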